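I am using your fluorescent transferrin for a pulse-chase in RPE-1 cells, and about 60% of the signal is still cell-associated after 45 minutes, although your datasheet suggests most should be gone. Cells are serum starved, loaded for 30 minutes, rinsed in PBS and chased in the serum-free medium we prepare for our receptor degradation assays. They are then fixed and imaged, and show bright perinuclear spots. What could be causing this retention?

My best bet is the chase medium. Media for degradation assays often contain bafilomycin, chloroquine, ammonium chloride or monensin, which disturb endosomal pH and can hold transferrin in perinuclear recycling endosomes. I would check these causes in order:

1. The medium may contain one of these inhibitors. Check the recipe, and use fresh medium without additives for starvation, loading and chase.
2. Labelled transferrin may be rebinding. Add unlabelled holo-transferrin at 100-fold excess, typically 0.5 to 1 mg/ml. PBS also leaves surface ligand behind, so before chasing, wash for 1 to 2 minutes in ice-cold 50 mM glycine, 150 mM NaCl, pH 3, then neutralize.
3. The cells may be too cool, which slows recycling sharply. Prewarm the medium and chase at 37°C, with HEPES if outside the incubator.
4. Background may be inflating the figure. Subtract the signal from unlabelled cells, and make sure the time zero images are not saturated.

To tell these apart, chase parallel coverslips in your current medium, plain medium and plain medium with holo-transferrin, fixing at 0, 15 and 45 minutes. Clearance in plain medium implicates an additive, while clearance only with competitor points to rebinding. Expect roughly 20% or less to remain at 45 minutes.

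If all three stay bright, spin the conjugate to remove aggregates, which end up in lysosomes, and shorten loading to 10 minutes.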